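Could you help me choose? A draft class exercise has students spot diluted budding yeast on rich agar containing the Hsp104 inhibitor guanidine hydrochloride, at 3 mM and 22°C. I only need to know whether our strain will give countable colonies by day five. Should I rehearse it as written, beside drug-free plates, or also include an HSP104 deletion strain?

Rehearse it as written. Comparing growth with and without one inhibitor can mislead, because everything the compound does gets charged to its best-known target. In DNA replication work, structures recovered with the nuclease blocker mirin are counted as saved from digestion, although the drug may also encourage their formation.

Your plates may well show a second action. Guanidine at 3 mM, nearly harmless at 30°C, can slow or stop even wild type at 22°C, especially from diluted cells. Poor growth would therefore be no evidence of a need for Hsp104.

But that error requires you to assign a cause, and you are asking only whether colonies appear on time. The answer is the same whichever process holds them back, so the deletion adds nothing. Use the class's strain, dose, dilutions and temperature, and count on day five.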